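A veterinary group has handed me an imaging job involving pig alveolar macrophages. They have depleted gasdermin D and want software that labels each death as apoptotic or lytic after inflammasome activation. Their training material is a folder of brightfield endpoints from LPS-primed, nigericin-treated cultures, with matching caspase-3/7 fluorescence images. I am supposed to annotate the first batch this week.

I cannot trust labels drawn from this folder yet. In mouse macrophages lacking gasdermin D, nigericin can produce a swollen, necrotic appearance during apoptotic caspase activity, probably by upsetting water balance. If pig cells do likewise, I would train the software to miss apoptosis. Labeling by fluorescence fails too, since pyroptosis also activates that reporter.

I will request movies using 5 mM ATP, the better choice for morphology in mouse cells. Even the mouse findings differ between labs, so we must pilot it against nigericin in these cultures. Undepleted cells will provide the lytic reference, and ATP plus an NLRP3 inhibitor will reveal unrelated shape changes.

The reporter and 0.1 µg/mL propidium iodide should go in two hours early. I want a baseline, then frames every few minutes from stimulation until beyond two hours. I will subtract reporter onset from dye onset. Shrinking, fragmenting cells with lags clearly above the reference range get labeled apoptotic, and swelling cells within it get labeled lytic. Conflicts stay ambiguous, and temporary blebbing gets no death label.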